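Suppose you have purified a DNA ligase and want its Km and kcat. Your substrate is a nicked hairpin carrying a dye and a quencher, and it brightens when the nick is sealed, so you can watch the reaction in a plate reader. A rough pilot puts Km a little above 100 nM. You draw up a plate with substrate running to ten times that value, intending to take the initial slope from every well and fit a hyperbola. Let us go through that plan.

The detail to notice is that the top wells contain micromolar beacon. A beacon can stop reporting faithfully before the enzyme saturates. Above roughly 300 nM, its fluorescence may rise late, so the apparent rate falls even though sealing has not slowed. A hyperbola fitted through those wells should underestimate both Vmax and Km, and an inhibition term will give you a Ki that describes the readout.

So put your effort lower down. Run 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate, with saturating ATP and about 1 nM ligase. Use less enzyme if the lowest wells deplete too quickly. Add 300, 600 and 1,200 nM as diagnostics, because the evidence for the 300 nM figure is thin and your ceiling may differ.

Next, calibrate with dilutions of nicked beacon and of sealed beacon, made with one continuous strand replacing the two short ones. Nicked beacon also glows, so your conversion factor is the sealed slope minus the nicked slope. Do not count on calibration to repair a delay.

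Before fitting, look at the raw traces. Mark any concentration with a lag or a falling rate, and cut off safely below it. Test a downturn by ligating an end-labelled, quencher-free substrate across the whole range under matching conditions, stopping early and running a urea gel. Compare fraction ligated times substrate concentration, since the fraction alone falls with ordinary saturation. Consider inhibition only if that amount falls too. High wells that show no lag and agree with the gel can stay.

Finally, divide the valid slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E]. Twice Km reaches only two-thirds of Vmax, so kcat is extrapolated. Check stability by refitting without the highest retained concentration, and report what you excluded and why. If Km approaches the ceiling, switch to gel time courses.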